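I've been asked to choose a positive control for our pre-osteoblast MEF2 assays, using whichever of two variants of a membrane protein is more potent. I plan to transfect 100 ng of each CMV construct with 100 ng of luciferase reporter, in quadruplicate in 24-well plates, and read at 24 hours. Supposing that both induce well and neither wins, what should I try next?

I would be judging potency with both proteins in great surplus, and quantity can swamp differences in activity. Bacterial sensors show this when too much of the activator BjaR drives transcription without inducer, so that off starts to resemble on. My weaker variant could similarly approach the stronger, probably because the response tops out. A tie could hide a threefold gap, and waiting until 48 hours is unlikely to help.

So I'll compare them before they converge, lysing about 9 hours after adding the mix. With spare cells, I'll also double the effector stepwise from 6 ng for a 24-hour reading, topping up with neutral DNA. I'll pick the winner where both are above control and still climbing, provided that a blot shows matched protein levels.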